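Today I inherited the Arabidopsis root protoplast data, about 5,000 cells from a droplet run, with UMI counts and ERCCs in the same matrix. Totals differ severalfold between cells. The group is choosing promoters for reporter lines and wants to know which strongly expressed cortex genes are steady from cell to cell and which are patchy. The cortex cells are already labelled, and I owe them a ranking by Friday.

I need to know what a perfectly steady gene would look like. An ERCC curve won't tell me, since spike-ins in droplets can scatter much more than endogenous RNA. Fitting the plant genes would fold depth and real patchiness into the noise. An unwarranted dispersion of 0.1 doubles the baseline at ten UMIs per cell, so I could recommend a patchy promoter as steady.

Given each cell's total, endogenous sampling noise should be nearly Poisson. So I'll discard the ERCCs first, then sum N_i for my n cortex cells. From each gene's counts k_i, with no logs, I get M = Σk_i/ΣN_i and V = ΣN_i(k_i/N_i − M)²/(n − 1). I'll rank by V/M, with steady genes near one. Repeated Poisson(N_i × M) draws will give me a cutoff that controls false discoveries.

Not every lab sees this behaviour, so I'll check that faint genes hug V = M on a log-log plot and request an RNA-only run. Uneven lysis could also look patchy, which imaging should help resolve.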